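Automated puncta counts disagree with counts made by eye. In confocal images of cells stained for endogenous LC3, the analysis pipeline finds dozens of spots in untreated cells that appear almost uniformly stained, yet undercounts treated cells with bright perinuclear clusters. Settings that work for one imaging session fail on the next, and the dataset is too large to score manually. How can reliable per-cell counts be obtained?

The likeliest problem is thresholding that mistakes diffuse LC3 texture for spots while merging real clusters. I would switch to detection based on local contrast, calibrated against controls.

1. Segment cells using nuclear and whole-cell stains, and exclude nuclei from the spot search.
2. Subtract local background and apply a Laplacian of Gaussian filter in Fiji or CellProfiler, starting with spot diameters of 0.4 to 1 µm.
3. Set one threshold per session by a fixed rule, such as five times the filtered noise in control cytoplasm. Avoid per-image Otsu thresholding, which finds foreground even when none exists. ATG5 or ATG7 knockouts should score near zero, and bafilomycin should raise counts.
4. Split touching spots by watershed seeded on local maxima, preferably in 3D, since projections merge them.
5. Validate against blinded manual counts of 30 to 50 cells spanning conditions and sessions, then freeze the pipeline.

Check raw clusters for saturation first, because clipped peaks cannot be split reliably. Where clusters remain unresolved, report punctate area or the fraction of LC3 intensity in puncta alongside counts. If sessions still disagree, train an ilastik classifier on examples from all of them.

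For future imaging, fix the acquisition settings and include controls each session. Fixation in cold methanol for 10 minutes often reduces diffuse staining.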